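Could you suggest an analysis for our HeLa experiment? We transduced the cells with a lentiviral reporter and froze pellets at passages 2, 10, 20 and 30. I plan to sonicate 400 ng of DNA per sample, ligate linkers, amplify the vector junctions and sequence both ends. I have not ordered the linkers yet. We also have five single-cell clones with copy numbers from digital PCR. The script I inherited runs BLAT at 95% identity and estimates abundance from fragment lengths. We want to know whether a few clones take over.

Replace that identity filter first, because it could hide the very clone you are looking for. Reads from one integration share their flanking sequence, so a local disagreement with the reference can make nearly all of them fail at once. The remaining clones then look larger.

Change the counting too. A large clone exhausts the available shear lengths, so one making up three quarters of a culture can look like about half, even after statistical correction.

1. Order linkers with a unique molecular identifier (UMI), such as two random six-base blocks around a fixed anchor. Reject anchor mismatches and save the UMI before trimming.
2. Align pairs with BWA-MEM, with no whole-read identity cutoff.
3. Require an exact match for the first three genomic bases after the vector, and at least 60 aligned bases. Keep reads overlapping repeats only at high mapping quality, setting that threshold from your controls.
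4. List ambiguous hits separately, since clustering them can create abundant false sites.
5. Merge positions within about seven bases, checking that the number of sites has levelled off at that window.
6. Divide each site's distinct UMIs by the sum over all sites. Calculate read and fragment fractions too. A leading site with a much lower fragment fraction suggests saturation, although fragments can do as well as UMIs or better at around 1–10% abundance.
7. Sequence your five clones. One with k copies should give k major sites near 1/k each. Also dilute a single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%.
8. Choose the settings with the lowest mean squared error, inspect every clone for dropout, and fix those settings for all passages.

The evidence for these failures comes from a single cell line, and most clones tolerate strict identity. Your controls will show how much they matter in HeLa.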